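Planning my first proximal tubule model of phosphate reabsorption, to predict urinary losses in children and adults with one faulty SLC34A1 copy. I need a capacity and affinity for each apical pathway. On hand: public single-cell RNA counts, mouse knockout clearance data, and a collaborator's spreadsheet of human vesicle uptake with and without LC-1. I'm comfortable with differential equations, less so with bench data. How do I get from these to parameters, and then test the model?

Fix affinities from published kinetics, estimate pathway shares from the vesicles, and calibrate total capacity to clinical TmP/GFR, the renal phosphate threshold. Your data can't identify every capacity and affinity independently. In particular, LC-1 blocks all three SLC34 transporters (NaPi-IIa, IIb and IIc), while SLC34A1 encodes only NaPi-IIa. Assigning it all the blocked uptake could as much as double its adult share and exaggerate the carrier defect.

- Model NaPi-IIa, NaPi-IIb/c (probably mostly IIc) and a non-SLC34 term as Michaelis-Menten fluxes along a tubule with water reabsorption. Start each Km near 0.1 mM total phosphate and vary it two- to threefold.
- Ask your collaborator to run vehicle (V), the selective NaPi-IIa inhibitor BAY-767 (S) and LC-1 (P) in parallel. After subtracting sodium-free uptake, the shares are (V − S)/V for NaPi-IIa, (S − P)/V for NaPi-IIb/c and P/V for the rest. Until then, give NaPi-IIa roughly three quarters of the LC-1-sensitive uptake in infants and half to two thirds in adults, varying these uncertain splits widely.
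- Also ask whether inhibition was complete, plus phosphate concentration, pH, donor ages and whether uptake was linear with time. A single phosphate concentration can't give both Km and Vmax.
- Use RNA counts, pooled by donor and segment, only to distribute transporters along the tubule, because transcripts predict activity poorly.
- Scale capacity to age-specific TmP/GFR, roughly 0.8 to 1.35 mmol/L in adults and 1.2 to 2.0 in children, with higher values in infants. Vesicle rates don't convert reliably to whole kidneys.
- Use the knockouts to bound compensation, remembering that NaPi-IIc matters more in humans than in mice.

For carriers, start with half the NaPi-IIa capacity, then explore compensation and, for missense variants, possible dominant negative effects. Don't assume adult pathway shares hold in children.

Test against data you haven't fitted, ideally published carriers with paired fasting serum and urine phosphate and creatinine. Biallelic SLC34A1 and SLC34A3 cases test the pathway split. Sample across plausible parameters and report prediction intervals. If the smaller pathways can't be distinguished, merge them.

The main trap is that steady-state urinary phosphate equals net intestinal absorption minus retention for growth. A carrier can therefore excrete a normal daily amount at a lower serum phosphate. Add a simple plasma balance, and make TmP/GFR and fractional excretion your main outputs.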